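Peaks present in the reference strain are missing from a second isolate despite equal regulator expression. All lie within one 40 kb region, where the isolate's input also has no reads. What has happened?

The second isolate almost certainly lacks that 40 kb, since an empty input means there was no DNA there to bind. The size suits a prophage or genomic island, either gained by the reference or lost from the isolate. To confirm it:

1. Check the reference annotation for an integrase, phage genes or a flanking tRNA.
2. Look for isolate reads joining the two flanks, and assemble the input reads in case a divergent replacement failed to map.
3. Run PCR with primers about 500 bp outside each boundary and sequence the product. A simple absence gives roughly 1 kb from the isolate. If that fails, long reads will settle it.

Report these sites as absent from the genome, and compare binding across shared sequence only.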